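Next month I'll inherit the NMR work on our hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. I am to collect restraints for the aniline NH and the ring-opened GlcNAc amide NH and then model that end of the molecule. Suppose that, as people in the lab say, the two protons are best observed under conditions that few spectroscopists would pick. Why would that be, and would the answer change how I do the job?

The effect itself is firm. At 5 °C, anywhere from pH 2 to 11, the best place to get restraints involving both protons in this compound is pH 9.4. Left to myself, I would have chosen 6 and assumed that the amide was lost beyond 9.

As for why, there is no established explanation. I could imagine that this amide is unusually resistant to base, or that a hydrogen bond from the aniline NH to the neighboring carboxylate plays a part, but both are conjecture. The aniline NH does have a small temperature coefficient, which hints at such a bond. That falls short of proof, and even a proven bond wouldn't show that it sets the best pH. My write-up will give the optimum as fact and leave its cause open.

None of the practical steps depends on the mechanism. I'll make a 1 mM solution in 95% H2O/5% D2O at pH 9.4, with no buffer that might speed exchange. At 5 °C, I'll take a 1D spectrum without presaturation and measure the three-bond couplings from it.

Next I'll use that tube for the aniline NH coefficient, plotting its shift at 5, 15, 25 and 37 °C and taking the slope. I won't depend on seeing the amide in the warmer spectra.

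Useful NH NOEs aren't assured at 9.4, so my distances will come from carbon-bound protons. For those I'll use a second tube, 3 mM in 100% D2O at pH 6.0 and 5 °C, with 700 ms of mixing.

Then I'll check that the nonexchangeable shifts line up between the tubes, join the two restraint sets, and fit the modified end with several conformers. Residues with the same shifts as in the unmodified sugar will stay in their known conformations.

I'm going ahead at pH 9.4 and 5 °C.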